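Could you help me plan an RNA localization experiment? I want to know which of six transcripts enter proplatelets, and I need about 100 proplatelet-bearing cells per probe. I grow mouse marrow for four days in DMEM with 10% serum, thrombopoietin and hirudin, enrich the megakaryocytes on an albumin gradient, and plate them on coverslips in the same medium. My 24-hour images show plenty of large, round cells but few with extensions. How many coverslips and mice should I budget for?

Improve the yield before setting the budget. Proplatelets form almost exclusively in G1, and withdrawing serum appears to hold mature cells there, so your plating medium is probably costing you usable cells.

Keep the four days in serum, since earlier arrest could limit polyploidization. Straight after the gradient, wash gently without serum and plate in warm, serum-free DMEM. You can omit hirudin at this point, although marrow cells usually need it in serum.

The evidence comes from one laboratory, and others report mixed results, so first split three independent preparations between the two media with equal thrombopoietin. At 24 hours, calculate 100 × proplatelet-bearing megakaryocytes / all megakaryocytes. Check viability and absolute counts, because losing round cells raises that percentage without giving you more material.

For each probe, divide 100 by the number of usable cells left on a coverslip after processing, and round up. Convert the total to mice using your coverslip yield per animal. Include some serum-containing coverslips, because starvation produces smaller, more numerous tips, which could affect your localization scores.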